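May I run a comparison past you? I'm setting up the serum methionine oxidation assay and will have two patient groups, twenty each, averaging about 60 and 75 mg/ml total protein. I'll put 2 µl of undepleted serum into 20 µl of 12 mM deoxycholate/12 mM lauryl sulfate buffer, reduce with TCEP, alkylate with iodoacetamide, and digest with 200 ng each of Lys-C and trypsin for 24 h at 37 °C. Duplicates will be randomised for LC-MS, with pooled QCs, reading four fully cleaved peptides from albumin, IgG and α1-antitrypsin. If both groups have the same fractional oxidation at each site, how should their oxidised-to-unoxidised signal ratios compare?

You're loading about 120 µg of protein in one group and 150 µg in the other, so each enzyme is at roughly 1:600 or 1:750. That's lean, and I wonder whether some target methionines will remain in longer fragments you don't count, slightly more so in the higher-protein group.

But each ratio compares two forms of the same peptide from the same digest. If only 70% of that peptide is released, both signals fall together and the ratio is unchanged. To distort it, oxidation has to alter the efficiency of release. That can happen near a cleavage site, but the same bias would apply to both groups. To separate them, the bias would itself have to change appreciably over a mere 25% difference in substrate load. With reduced, alkylated, detergent-denatured protein, two proteases and 24 hours for every sample, I'd expect that remainder to be small.

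The extra protein otherwise raises numerator and denominator together, within the detector's linear range. Differences in ionisation between the sulfoxide and unoxidised forms are shared by both groups, as is oxidation during preparation, so the signal ratios needn't equal the true ratios in serum for the comparison to work.

For each of the four peptides, the two groups should give essentially the same oxidised-to-unoxidised ratio, within ordinary sampling and assay scatter, with no correction needed for total protein.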